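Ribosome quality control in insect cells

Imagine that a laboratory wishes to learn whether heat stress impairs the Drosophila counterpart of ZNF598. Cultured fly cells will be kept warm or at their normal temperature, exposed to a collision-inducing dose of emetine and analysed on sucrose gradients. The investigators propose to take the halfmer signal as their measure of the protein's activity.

Both the species and the drug differ from the setting in which this readout's weakness is known. In human cells given anisomycin, halfmers can persist without ZNF598, while the transfer from polysomes to 60S and 80S can shrink. Fly cells given emetine might likewise conceal impairment, so the assay needs calibration. Profile normal and verified knockout cells in triplicate, with and without emetine, at a piloted time. Calculate drug-induced changes in polysomes, 60S and 80S, recording halfmers apart. Assess heat stress only with signals that distinguish those controls, and retune dose and timing if none does.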